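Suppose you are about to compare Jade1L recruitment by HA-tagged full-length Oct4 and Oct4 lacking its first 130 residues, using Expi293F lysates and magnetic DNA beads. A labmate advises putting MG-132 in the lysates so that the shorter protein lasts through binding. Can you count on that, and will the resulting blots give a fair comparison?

Use it, because it appears to block the selective loss of this truncation during bead incubation. The size of that loss is not established, and protection does not make the inputs equal, so a fair comparison also needs the normalization below.

1. Prepare lysates with Jade1L plus each Oct4 construct, and one with Jade1L alone. Jade1L sticks weakly to the beads without Oct4, so you need its background.

2. Before adding beads, give every lysate the usual cocktail and 20 µg/mL MG-132, a 1:500 dilution of a 10 mg/mL DMSO stock. Supplement dilution and binding buffers to match. This step matters most, since with cold and cocktail alone a vanished protein could be scored as a poor binder.

3. Do not substitute a more selective proteasome inhibitor. The proteasome may be responsible, but MG-132 inhibits calpains and cathepsins too.

4. Save inputs, then bind to MORE beads for four hours at 4 °C in 100 mM KCl. Wash three times at that salt concentration. Use MORE because, in Oct1-deficient mouse embryonic stem cell extracts, Jade1 accompanies Oct4 on that element and not on the simple octamer.

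5. To measure protection in your hands, run a portion of each lysate with DMSO in place of MG-132. Blot both whole reactions, beads included, for HA and Jade1L at the start and end of binding. An ordinary input is taken too early to show a loss.

6. Divide bound Jade1L by input Jade1L, then subtract the Jade1L-only ratio. Full-length Oct4 lowers co-expressed Jade1L and the truncation does not, so raw bands mislead even with the inhibitor.

7. If the proteins last with MG-132, compare the corrected ratios at similar Oct4 recovery and below saturation. If a loss persists, try shorter binding or other inhibitors before scoring that construct.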